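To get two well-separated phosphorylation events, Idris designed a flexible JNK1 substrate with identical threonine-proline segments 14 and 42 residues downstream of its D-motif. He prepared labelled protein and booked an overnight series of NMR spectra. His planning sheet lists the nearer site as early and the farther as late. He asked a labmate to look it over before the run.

Staggering sites by distance is customary, but JNK1 barely distinguishes these spacings, so expect overlapping curves. Downstream order is set mainly by the acceptor and its surrounding residues. Idris should retain his matched flanks and change the intended early site to serine, which reacts faster than threonine. Exchanging the acceptors should then reverse the order. Both sites belong downstream, because upstream placement strongly suppresses phosphorylation. Since other groups have had mixed outcomes, he should record both acceptor arrangements and check that the faster rate follows the serine.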